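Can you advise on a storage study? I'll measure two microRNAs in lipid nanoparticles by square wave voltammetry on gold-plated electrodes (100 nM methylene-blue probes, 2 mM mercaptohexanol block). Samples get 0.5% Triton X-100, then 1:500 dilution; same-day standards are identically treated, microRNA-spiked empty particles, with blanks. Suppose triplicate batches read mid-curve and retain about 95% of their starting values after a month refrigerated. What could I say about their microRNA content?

You could say that the preparations retained about 95% of each microRNA after a month refrigerated, measured as total probe-detectable content. Give the spread across batches, since a 5% drop may be within assay variation.

Triton could disturb the electrode monolayer, but dilution leaves only about 0.001%, and your standards contain the same detergent and lipids, so any remaining effect is calibrated out. Same-day standards also account for electrode variation over the month, and mid-curve readings mean that saturation is not hiding a loss. Because you lyse the particles, the figure describes the total in the preparation, and it supports little or no loss of either microRNA during storage.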